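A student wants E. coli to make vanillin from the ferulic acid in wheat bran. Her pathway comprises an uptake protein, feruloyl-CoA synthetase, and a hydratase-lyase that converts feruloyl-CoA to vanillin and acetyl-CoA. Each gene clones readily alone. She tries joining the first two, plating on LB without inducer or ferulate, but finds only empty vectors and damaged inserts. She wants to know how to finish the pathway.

**Question 1. Why might screening more colonies get her nowhere?**

The intact pair may prevent growth. Basal expression supplies both proteins, and yeast extract may supply traces of an acceptable acid. If the host cannot process the resulting thioester, its small stock of CoA is gradually tied up. Colonies then come mainly from defective plasmids.

**Question 2. What should she build next, and must the added enzyme be fast?**

She should assemble all three genes on one plasmid, or insert the hydratase-lyase first. It yields acetyl-CoA, from which normal metabolism recovers CoA. It need only keep pace with trace activation, so modest activity may do. That benefit can outweigh the difficulty of a bigger assembly.

**Question 3. What remains to be checked?**

The reasoning comes from benzoate cloning and is untested for ferulate. She can probe it by comparing recovery of the two-gene plasmid on defined and rich media. She should also assay her final clone for thioester formation and compare its ferulate sensitivity with a transporter-free control, with and without inducer, since losing either function could permit survival.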